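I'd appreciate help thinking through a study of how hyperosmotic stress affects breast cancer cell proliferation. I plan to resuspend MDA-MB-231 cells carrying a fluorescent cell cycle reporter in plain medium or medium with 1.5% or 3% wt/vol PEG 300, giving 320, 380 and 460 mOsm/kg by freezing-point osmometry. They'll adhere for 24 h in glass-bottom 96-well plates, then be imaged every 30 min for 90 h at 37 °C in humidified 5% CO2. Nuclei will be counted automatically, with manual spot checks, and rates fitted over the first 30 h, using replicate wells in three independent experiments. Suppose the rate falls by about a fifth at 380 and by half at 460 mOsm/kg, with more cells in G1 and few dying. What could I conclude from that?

Let's start with the amounts. We are adding 50 and 100 mM PEG 300, which fits the measured rises of 60 and 140 mOsm/kg, allowing for nonideality. PEG of this size crosses membranes far more slowly than water, and the medium vastly exceeds the cell volume, so the load will persist. Cells adjust their volume over minutes to hours, so our fit, at 24 to 54 hours of exposure, measures the sustained response.

Could PEG chemistry be responsible? It would have to halve growth while killing few cells. Fresh PEG 300 is fairly inert at these levels, whereas a 44% rise in osmolality is ample to delay G1. An osmolality-matched sorbitol arm would strengthen the attribution, but toxicity is unlikely to dominate.

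We might also lose water. A few percent evaporation adds roughly 10 to 20 mOsm/kg to every group, well short of the imposed differences, and humidification and the early fit limit it.

We can conclude that sustained hyperosmotic stress slows proliferation in these cells in a dose-dependent way, by about 20% and 50%, mainly through delayed G1 exit with little contribution from death. Single-cell tracks would distinguish general slowing from arrest of a subset.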